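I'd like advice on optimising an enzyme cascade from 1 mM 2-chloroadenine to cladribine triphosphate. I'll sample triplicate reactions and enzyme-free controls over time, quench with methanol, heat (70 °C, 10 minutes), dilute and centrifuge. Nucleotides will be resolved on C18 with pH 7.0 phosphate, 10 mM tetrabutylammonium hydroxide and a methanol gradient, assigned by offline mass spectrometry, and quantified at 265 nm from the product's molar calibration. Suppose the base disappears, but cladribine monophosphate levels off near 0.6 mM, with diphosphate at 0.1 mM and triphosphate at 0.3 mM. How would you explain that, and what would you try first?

Let's start with the balance: 0.6 plus 0.1 plus 0.3 accounts for the full 1 mM of base. Could using one calibration make that misleading? At 265 nm we are detecting the 2-chloroadenine ring, and extra phosphates or a change of sugar barely affect its absorbance. We might expect differences of roughly a few percent, including gradient effects, whereas the monophosphate would need to be overestimated twofold just to bring it level with the triphosphate. With the peaks resolved and assigned by mass, the calibration is adequate.

Could we be making monophosphate during the workup? We would need to destroy a large share of the triphosphate. Ten minutes at 70 °C near neutral pH should cause little chemical hydrolysis, and stepwise loss would tend to build up diphosphate. An enzyme surviving both methanol and heat is also unlikely to do that much, and a triphosphate spike at the quench would confirm recovery.

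So we can take the distribution as real. The base is converted efficiently, and material collects before the second phosphate is added. The small diphosphate pool suggests that the final phosphorylation keeps up. Because the monophosphate levels off, we should think beyond a merely slow enzyme: the step may have stopped through donor depletion, product inhibition or loss of activity, or it may be balanced by the reverse reaction. One set of plateau concentrations cannot separate these.

Our working explanation is a bottleneck in monophosphate phosphorylation, and we would first split a plateaued reaction four ways, adding fresh monophosphate-phosphorylating kinase, fresh phosphate donor with matching magnesium, both, or buffer. If enzyme restarts it, we raise or stagger the loading, or choose a kinase that handles this analogue better. If donor restarts it, we strengthen donor supply or regeneration. If neither helps, we test the kinase on monophosphate in fresh buffer to look for inhibition by the spent mixture.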